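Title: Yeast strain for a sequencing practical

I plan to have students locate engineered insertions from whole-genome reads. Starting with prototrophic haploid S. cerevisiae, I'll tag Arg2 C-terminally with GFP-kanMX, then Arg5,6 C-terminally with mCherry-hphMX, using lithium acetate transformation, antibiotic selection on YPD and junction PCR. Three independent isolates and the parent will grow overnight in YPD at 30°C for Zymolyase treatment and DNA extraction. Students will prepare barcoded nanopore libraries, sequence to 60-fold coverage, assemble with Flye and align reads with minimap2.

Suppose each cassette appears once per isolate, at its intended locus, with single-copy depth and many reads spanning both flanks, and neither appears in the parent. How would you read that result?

The first thing I wonder about is whether the tags could disturb the proteins. Arg2 and Arg5,6 are mitochondrial enzymes of arginine synthesis that associate with each other, and the Arg5,6 precursor is cleaved into two enzymes. C-terminal tags leave the import sequences intact, but could still reduce activity. However, YPD supplies arginine during both selection and growth, and the students need only DNA. Even an arginine auxotroph should serve this exercise.

A more relevant risk is that kanMX and hphMX share TEF promoter and terminator sequences. The second cassette could recombine with the first, replacing its marker instead of reaching ARG5,6. Junction PCR should catch that, and the stated result argues directly against it, because both cassettes sit at their intended loci in every isolate.

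Could those shared sequences mislead Flye or minimap2? A short read lying within a shared segment might align ambiguously, but the cassettes are only a few kilobases long, and reads spanning both unique flanks anchor each one to its chromosome. Those reads would also expose tandem insertions, while single-copy depth and the absence of other junctions make an additional copy elsewhere unlikely at 60-fold coverage. The negative parent argues against native sequence being mistaken for a cassette, or substantial mixing of barcodes.

Nanopore errors in homopolymers could leave an individual base uncertain. That would matter for proving an intact reading frame, but it hardly affects locating an insertion thousands of bases long.

I would read this as strong evidence that all three isolates carry one correctly placed copy of each cassette. It does not establish that the fusions fluoresce or function, and the practical requires neither. I am confident that the remaining risk of a misleading placement is small, and I would go ahead as planned.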